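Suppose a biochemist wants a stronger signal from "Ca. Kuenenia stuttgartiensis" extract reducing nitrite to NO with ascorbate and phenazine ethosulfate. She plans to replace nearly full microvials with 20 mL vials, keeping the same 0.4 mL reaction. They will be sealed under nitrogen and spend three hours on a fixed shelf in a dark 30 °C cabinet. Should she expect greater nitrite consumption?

The NO formed divides between liquid and gas. At equilibrium, an amount n gives a dissolved concentration C = n/(Vliquid + K × Vgas), where K is the gas-to-liquid concentration ratio. Increasing Vgas therefore lowers C. Relief from NO inhibition is a plausible reason why extra headspace raises this extract's activity.

Such reasoning misleads when extended to shaking, which reduces the activity. Her vials, however, rest on a fixed shelf, and she is simply giving them more gas space. She should expect greater consumption and switch to the large vials as planned.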